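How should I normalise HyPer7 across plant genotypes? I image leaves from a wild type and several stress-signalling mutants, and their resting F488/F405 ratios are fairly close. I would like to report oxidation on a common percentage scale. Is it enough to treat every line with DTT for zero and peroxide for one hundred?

Only if DTT really lowers each line's ratio. With altered redox balance, including salicylic acid depletion, it can oxidise HyPer7 instead, so that line's oxidation gets understated. Evidence comes from one species, so check yours by comparing 10 mM DTT with mock at three minutes in every genotype, compartment and condition. Where DTT fails, get zero from ascorbate peroxidase targeted to the sensor's compartment, without DTT, verified against an enzyme-free control. Otherwise, apply wild-type endpoints throughout and label the scale wild-type-referenced. If peroxide maxima also differ, report ratios relative to wild-type mock.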